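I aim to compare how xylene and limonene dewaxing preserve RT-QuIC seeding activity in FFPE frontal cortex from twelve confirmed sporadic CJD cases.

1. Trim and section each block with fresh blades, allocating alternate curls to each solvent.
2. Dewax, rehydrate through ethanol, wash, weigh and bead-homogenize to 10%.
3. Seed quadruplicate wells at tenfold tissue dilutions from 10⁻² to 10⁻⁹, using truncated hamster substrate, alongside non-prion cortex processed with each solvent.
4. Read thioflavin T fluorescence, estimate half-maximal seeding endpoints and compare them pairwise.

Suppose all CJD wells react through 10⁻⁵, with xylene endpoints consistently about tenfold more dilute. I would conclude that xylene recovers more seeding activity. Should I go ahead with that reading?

Thioflavin T reports amyloid formed from your recombinant substrate, so the endpoint reflects how far a homogenate can be diluted before wells stop receiving a working seed. The question is whether anything besides recovered activity could move that point tenfold.

Carryover is the obvious candidate, since limonene is less volatile than xylene, and residual solvent or wax might inhibit conversion or alter fluorescence. However, interference should be strongest in the most concentrated wells, and these all react. Your endpoints lie beyond 10⁻⁵, where any residue is at least a thousand times more dilute than in wells that already work. Inhibition of the assay is therefore an unlikely explanation. Conversely, if xylene processing produced fluorescence or spontaneous conversion without prions, your solvent-matched non-prion cortex should reveal it.

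Weighing after dewaxing could bias the input, because retained wax or water counts as tissue. To explain the whole difference, though, the limonene pellets would need to contain roughly a tenth as much tissue per milligram. That is implausible for matched curls without a conspicuous difference in the pellets. Patchy prion deposition is also unlikely to favour one solvent consistently across alternate curls from twelve cases, and fresh blades limit transfer between blocks.

Xylene might free or disperse aggregates better, giving more seeding units from the same amount of prion protein, while limonene might leave some trapped in wax. That would still be a real difference in recovered activity. It would undermine a claim that limonene chemically destroys seeds, but your wording makes no such claim.

With the planned negative controls staying negative and the endpoints falling within your dilution series, I would go ahead with your reading unchanged. I am fairly confident that the risk of an artefact is small and that xylene recovers more seeding activity under this protocol.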